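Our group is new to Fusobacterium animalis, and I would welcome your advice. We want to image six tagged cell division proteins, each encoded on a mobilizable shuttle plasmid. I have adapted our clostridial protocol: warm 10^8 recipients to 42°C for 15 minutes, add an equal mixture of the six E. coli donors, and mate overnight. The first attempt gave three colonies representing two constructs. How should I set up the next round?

Replace the warming step with 15 minutes in 12% (vol/vol) ethanol, and wash the recipients before they meet the donors. Helpful stresses vary among organisms, and here ethanol may improve transfer around fourfold where that heat step offers little. This is not established across strains, so check total yield and survival against heated and untreated portions.

You also need more cells. Finding all six constructs with 95% probability requires 6 × ln(120), or about 29 independent transconjugants. At the untreated rate of 10^-8 to 10^-7, that means 0.3 to 3 billion recipients. Aim high and genotype the colonies.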